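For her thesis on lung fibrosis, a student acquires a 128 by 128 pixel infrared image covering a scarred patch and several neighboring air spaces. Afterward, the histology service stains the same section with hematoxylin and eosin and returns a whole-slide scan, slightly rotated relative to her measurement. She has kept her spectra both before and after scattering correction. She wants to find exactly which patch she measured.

Question 1. Most people would first cluster both images and maximize mutual information (MI). Why can this fail, even with a class reserved for background?

Answer. MI measures how well one label predicts another, regardless of meaning. Scar that consistently falls on glass therefore earns credit. Blank glass alone gives zero, but a wrong window containing both glass and tissue can beat a modest true match. A reserved class only names the background. The score must also prefer that it meet background.

Question 2. What should she compute instead?

Answer. She should use restricted mutual information, which gently penalizes tissue paired with background while leaving pairings among tissues open. She first gives empty pixels label 0 in both images. In the infrared image, she thresholds integrated absorbance before correction, since corrected empty pixels appear to absorb. In the scan, she estimates the glass color, subtracts it as optical density and marks near-white pixels. After equalizing pixel sizes, she divides the foreground by k-means into eight spectral and ten stain clusters. At each placement, the joint label table, with background included, supplies MI, the fraction b labeled 0 in both images, and the fraction m labeled 0 in just one. She maximizes

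MI + m·log(1−α) + b·log(1 + αm/b),

starting at α = 0.25, using a single logarithm base and omitting the last term whenever b = 0.

Question 3. How should she handle the rotation and confirm the answer?

Answer. If trying every shift and angle takes too long, she registers her image against itself and uses the peak widths to space a coarse grid. She then halves the spacing repeatedly around promising candidates, keeping the images as they are. At the winner, alveolar walls should line up and m should be low. The location should also persist when she changes the cluster counts and moves α between 0.2 and 0.4.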